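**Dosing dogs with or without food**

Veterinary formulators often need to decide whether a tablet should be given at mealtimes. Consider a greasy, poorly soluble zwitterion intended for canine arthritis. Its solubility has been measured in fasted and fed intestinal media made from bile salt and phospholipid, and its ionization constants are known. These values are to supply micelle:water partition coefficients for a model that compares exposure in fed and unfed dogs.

Such solubilities arise mostly from drug entering micelles, so they reflect the recipe. Oleic acid, missing here, can roughly halve fasted solubility and shift fed solubility either way with pH. Omitting it may exaggerate fasted exposure and shrink the predicted food effect. Measure both media with and without oleic acid and cholesterol at matched pH, covering pH 5 to 7 for fed media. Fit neutral and ionized coefficients separately for the plain and supplemented pairs, and simulate with each. Evidence is slight and may not transfer to dogs, so check against fasted canine exposure.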